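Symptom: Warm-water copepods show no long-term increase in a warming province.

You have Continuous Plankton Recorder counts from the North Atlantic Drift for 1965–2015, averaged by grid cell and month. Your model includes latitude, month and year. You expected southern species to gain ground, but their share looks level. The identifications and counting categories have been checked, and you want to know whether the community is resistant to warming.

Possible cause: The water along the tows may never have warmed. In long recorder series from this province or the sub-Arctic, expect flat or falling temperatures at sampled locations, even though the province warms by a tenth or two of a degree Celsius per decade. Adjusting for latitude and month does not prevent this. Shifting routes are a plausible, unproven reason.

Check: Use a single gridded temperature product to make two tables. One holds your towed cells and months, binned and weighted like the copepod data. The other holds every cell and month in the province. Fit temperature = month effect + a × centered latitude + b × year + error to each, and compare the year slopes with their intervals. Similar seasonal curves are no substitute for this comparison.

Remedy: If the slopes disagree, plot tow longitude through time and repeat the fit on cells sampled throughout. If the gap persists, describe the copepod trend as applying to the towed locations. You cannot infer resistance to warming from samples that show no exposure to it.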